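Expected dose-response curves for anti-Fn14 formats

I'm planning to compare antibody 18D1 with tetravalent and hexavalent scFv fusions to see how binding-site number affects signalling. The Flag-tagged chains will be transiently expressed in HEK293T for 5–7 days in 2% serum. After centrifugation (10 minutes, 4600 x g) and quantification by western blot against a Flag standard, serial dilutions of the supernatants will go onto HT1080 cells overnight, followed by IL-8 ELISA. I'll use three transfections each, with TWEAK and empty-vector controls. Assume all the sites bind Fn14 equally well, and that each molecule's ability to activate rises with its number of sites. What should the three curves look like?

I start from what the ELISA sees, which is IL-8 accumulated after Fn14 clustering activates NF-κB. Anything that clusters the receptor could contribute, including scFv aggregates, and a spin at 4600 x g will leave soluble ones behind. If designed valency did nothing, aggregation could still make the fusions look active. Here, though, activity is assumed to rise with site number, so upsetting the order would take enough aggregate in a lower-valency preparation to outdo a whole population of active higher-valency molecules. I have no particular reason to expect that in unconcentrated supernatants spared acid elution. A little aggregate is more likely to lift a weak curve somewhat than to reorder them.

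I also wonder about IL-8 arriving with the supernatant. The empty-vector control covers ordinary conditioned medium, although it would miss IL-8 induced by an agonist acting on the producer cells' own Fn14. That would have to rival the strong HT1080 response after substantial dilution, which seems unlikely except perhaps at the highest doses. Running the supernatants directly in the ELISA would show it.

Finally, western quantification may be off by roughly twofold. That moves a curve sideways without changing its plateau, so it could blur a small gap between the two fusions, but it would not turn a poor agonist into a strong one. I would plot molar concentrations, allowing for the number of Flag tags per molecule.

I expect bivalent 18D1 to give the weakest curve, possibly staying near the empty-vector baseline, the tetravalent fusion to give a clear sigmoidal rise, and the hexavalent fusion to rise at the lowest concentrations and reach at least as high. The two fusions may share a plateau near that of TWEAK if the cells' IL-8 output saturates. The plan should show the valency trend you have assumed.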